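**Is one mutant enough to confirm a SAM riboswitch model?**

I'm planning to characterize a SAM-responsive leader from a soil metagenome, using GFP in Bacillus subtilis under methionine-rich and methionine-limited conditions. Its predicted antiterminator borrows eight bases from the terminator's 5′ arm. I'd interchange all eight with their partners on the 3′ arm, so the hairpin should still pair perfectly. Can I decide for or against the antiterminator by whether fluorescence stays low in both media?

**Best answer**

Eight interchanged pairs amount to a substantial rewrite of the terminator, and perfect pairing does not ensure that it still terminates. In the yxjA purine riboswitch, assayed in E. coli, extensive swaps leave expression stuck on. Your leader's tolerance may differ, but a bright result alone could not refute your model.

Work inward from each end of the overlap separately, changing one pair, then two, then three. Test these beside the natural leader in both media, and go further only if they still switch.

For anything stuck on, remove the aptamer plus the upstream antiterminator strand from both that mutant and the natural leader, using the same endpoints. Run blank and no-terminator controls, and make sure the trimmed natural leader is dim. If the mutant is brighter beyond replicate noise, its terminator leaks, so back off or change ends. If they're equally dim, inspect the deleted region for accidental pairing and redesign.

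As soon as a small change keeps GFP low in both media, count it in the model's favor and stop cloning.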